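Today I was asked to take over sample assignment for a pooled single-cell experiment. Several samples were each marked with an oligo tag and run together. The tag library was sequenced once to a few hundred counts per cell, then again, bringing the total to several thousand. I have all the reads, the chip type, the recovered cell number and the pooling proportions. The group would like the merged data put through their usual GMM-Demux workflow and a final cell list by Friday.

The jump from hundreds to thousands of counts, with GMM-Demux at the end of it, is what catches my eye. That caller and HTODemux can get worse past an optimal depth, relabelling good singlets as doublets. Negatives may fall and make it look like progress, but the droplets haven't changed, so extra doublets would be suspect. Perhaps faint contamination starts to register as a second tag, though that explanation is untested.

I won't need further reads, since around 100 counts per cell is generally enough outside noisy libraries. My main decision is to make the assignments with CellBouncer's demux_tags, with deMULTIplex2 as the alternative, because both cope with high depth.

Next I need an expectation that owes nothing to the tags. I'll take the total doublet rate D as 0.8% per 1,000 recovered cells for a standard chip, or 0.4% for a high-throughput one. Same-sample pairs are invisible, so the called fraction should be near D × (1 − Σp²), using the pooling proportions for p.

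The evidence is slim and comes from lipid tags, and antibodies may differ, so I'll measure the effect here. I'll keep 0.1%, 1%, 10%, 30% and 50% of tag reads, with three random seeds each, and run demux_tags and GMM-Demux on identical barcodes, including at full depth. Doublets rising through my expected value would indicate overcalling. Good behaviour on the first run guarantees nothing about the merged data.

If the samples differ genetically, I'll build a consensus from several genotype demultiplexers, compute precision and recall, and see whether the added doublets hold only one genotype.

Before Friday I must also confirm that switching hasn't left implausibly few doublets or too many unassigned cells. I can't assume any substitute is safe, as hashSolo and relaxed hashedDrops can accept doublets, and default hashedDrops can reject good cells. If the group insists on GMM-Demux, I'll try thinning counts or tightening its threshold, then redo the validation.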